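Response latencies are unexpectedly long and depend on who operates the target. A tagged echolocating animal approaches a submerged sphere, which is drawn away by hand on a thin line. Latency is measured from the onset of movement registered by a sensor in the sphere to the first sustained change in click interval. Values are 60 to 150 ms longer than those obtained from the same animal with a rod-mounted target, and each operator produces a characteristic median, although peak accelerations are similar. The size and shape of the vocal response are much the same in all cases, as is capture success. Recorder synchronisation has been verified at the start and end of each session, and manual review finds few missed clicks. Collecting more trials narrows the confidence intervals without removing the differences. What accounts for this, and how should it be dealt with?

The likeliest cause is that sensor onset precedes the movement the animal can detect. A slack line first tightens and rotates the sphere, triggering the sensor while barely changing the echo, whereas a rod moves it promptly. Each operator builds tension differently. This is a bias, so more trials cannot remove it.

Stack the tag's echoes click by click into an echogram, and retime line and rod trials from the apex of the V where target range starts rising. The apex can understate latency, so if it is rounded, absent or follows the response, also time from the first slope change. Use the sensor for pull strength, since tilting makes integrated displacement unreliable.

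Overlay the sensor traces by operator, checked against video, and confirm that the echo barely changes during tightening. Convergence with the rod values would support this explanation. If differences persist, compare pull direction and animal range at onset, since sideways movement changes echo delay little.

For future trials, use the rod or a mechanical puller with pretensioned, low-stretch line. If existing trials cannot be realigned, model operator and treat those latencies as upper bounds.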